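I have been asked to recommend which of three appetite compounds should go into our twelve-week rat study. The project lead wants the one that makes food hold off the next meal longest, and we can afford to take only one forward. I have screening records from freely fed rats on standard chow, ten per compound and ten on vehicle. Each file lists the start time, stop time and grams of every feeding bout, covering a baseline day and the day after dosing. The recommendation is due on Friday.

My ranking will only be as good as my measure of satiety. Dividing each interval by the preceding meal's size could pick the wrong compound, because rats often eat again with food still in the gut. The quotient also mixes baseline waiting with delay caused by food, so a compound that merely shrinks meals could win. I need to regress intervals on estimated fullness.

First, I will group bouts into meals by one rule and reconstruct each rat's fullness x, in grams, assuming it empties as dx/dt = −k√x. Starting from zero after a long baseline pause, I will update it at every bout:

x_start = max(0, √(previous x_end) − k × gap/2)²

x_end = x_start + grams eaten

The gap is the time since eating last stopped.

Second, all four groups need the same k. If x₀ grams clear in time T, then k = 2√x₀/T. Lacking emptying data, I will choose the value that best predicts held-out vehicle intervals.

Third, I will pair every complete intermeal interval with fullness at its start. Light and dark phases get separate analyses, although fullness carries across the boundary.

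Fourth, I will fit `interval ~ fullness * compound + (1 | rat)`, with random slopes if estimable. Intercepts estimate baseline waiting, and slopes estimate extra delay per gram. My ranking will rest on slopes and predicted intervals at matched fullness, with their uncertainty.

Fifth, I will check the lines against moving averages, compare prediction errors with those of the simple quotient, and rerun everything at 0.5 and 1.5 times k. If the winner changes, I must say so.

Finally, a logistic regression of whether each bout ends the meal on fullness will show whether a compound mainly stops meals sooner. I will also request an emptying measurement for the favourite, since slower emptying could pass for greater sensitivity to fullness.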